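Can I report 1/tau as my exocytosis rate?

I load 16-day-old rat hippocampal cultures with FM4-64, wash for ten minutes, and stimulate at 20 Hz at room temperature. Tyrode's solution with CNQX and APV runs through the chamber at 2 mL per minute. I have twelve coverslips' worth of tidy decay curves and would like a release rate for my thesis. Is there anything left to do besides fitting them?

Yes, you should record again with about 1 mM Advasep-7 or Captisol in your Tyrode's, from the wash right through stimulation. These cyclodextrins scavenge dye as fusion exposes it, which a wash beforehand cannot do.

Your pump only removes dye that has left the membrane, and FM4-64 is slow to leave. Some can be internalized again, giving k(observed) ≈ f × k(true), where f is the fraction lost per fusion. A tidy curve tells you nothing about f.

Not every lab sees the same effect, so test yours. Compare FM4-64 with and without scavenger on sister coverslips, then try FM2-10 with scavenger. It dissociates about thirty times faster, so if it gives no further speedup, clearance is probably adequate. Otherwise, improve clearance first.

Discard runs whose baseline falls more than about 1.5% per minute. Finish with 100 seconds at 20 Hz, subtract the residual, and normalize to baseline. Report 1/tau only if fractional loss is steady across 20-second windows. Expect tau near 30 seconds, mainly reflecting recruitment of reserve vesicles.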